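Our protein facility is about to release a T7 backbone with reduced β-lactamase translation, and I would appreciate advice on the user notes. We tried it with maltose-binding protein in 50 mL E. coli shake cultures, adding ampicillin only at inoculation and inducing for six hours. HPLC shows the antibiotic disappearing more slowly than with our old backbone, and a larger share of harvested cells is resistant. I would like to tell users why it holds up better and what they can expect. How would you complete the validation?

The most valuable addition is a comparison of both backbones with no ampicillin in the medium. Your HPLC traces make prolonged selection look convincing, but the new backbone also asks cells to make less enzyme. In induced T7 cultures, the retention advantage can be just as large without any antibiotic, and repeating your present conditions would never reveal that.

First, set up eight conditions by crossing the two backbones with ampicillin or none and inducer or none. Use independent starters as replicates, and wash the inocula to limit carryover. The uninduced cultures will tell you whether production causes the loss.

Second, plate at induction, at two, four and six hours, and overnight. By morning, both populations may be mostly plasmid-free.

Third, express retention as the count on ampicillin agar over the count on plain agar. Check that your plates stop the empty host while allowing all carriers to grow. The new backbone may need 20 µg/mL, since 100 µg/mL can kill cells that still have it.

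Fourth, work out new minus old retention at each time, once with ampicillin and once without. Comparable gains mean that longer selection does not explain the benefit. If omitting the drug reduces or removes the gain, selection is contributing.

Fifth, use the actual HPLC time points to find when ampicillin drops below the host's minimum inhibitory concentration. A half-life projection can miss this badly. Compare that time with your six-hour production window.

If the advantage persists without drug, tell users that it is independent of selection and probably comes from lower marker burden. That cause is an inference, but abundant maltose-binding protein is no reason to discount it. Any notes issued sooner should call burden the leading hypothesis and list ampicillin stability separately. Warn users that loss may merely be postponed, that yield may not rise, and that aggregating proteins may show no benefit.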